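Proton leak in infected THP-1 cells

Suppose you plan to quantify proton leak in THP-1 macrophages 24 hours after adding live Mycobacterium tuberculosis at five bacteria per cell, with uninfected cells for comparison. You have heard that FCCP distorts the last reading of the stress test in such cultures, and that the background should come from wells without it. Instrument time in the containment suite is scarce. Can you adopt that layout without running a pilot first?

Yes. In these cells, at this dose and time, FCCP drives the later oxygen consumption rate (OCR) under rotenone/antimycin A above baseline. Subtracting that rate turns proton leak and basal respiration negative, and a background measured without FCCP makes them positive again.

1. Reserve FCCP-free wells in both the infected and uninfected groups. Heavy infection increases non-mitochondrial oxygen use on its own, so the groups cannot share a background.
2. Record baseline OCR, then inject oligomycin to a final 1.5 µM. With ATP synthase blocked, the remaining rate is leak plus background.
3. Inject rotenone and antimycin A to 0.5 µM each. This stops mitochondrial respiration and leaves the background.
4. Calculate proton leak as post-oligomycin OCR minus the rate from step 3. Subtract that same rate from baseline for basal respiration.
5. If you also want maximal respiration, run separate standard wells with 1 µM FCCP. Neither final reading pins down the background at the peak, so work it out with each and see whether your conclusion changes.

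Use this layout from your first plate.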